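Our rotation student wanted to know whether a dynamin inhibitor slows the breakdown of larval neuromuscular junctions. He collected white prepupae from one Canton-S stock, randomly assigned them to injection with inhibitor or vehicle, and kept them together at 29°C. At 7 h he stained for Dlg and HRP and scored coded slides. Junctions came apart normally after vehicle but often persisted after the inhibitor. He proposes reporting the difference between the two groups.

The question for a reviewer is whether the treated animals carry anything besides the treatment that their controls lack. That happens when dynamin is blocked genetically, with repo-GAL4 driving shibire-ts, and the only controls are UAS-shibire siblings. The driver itself can leave half or more of junctions intact, so such experiments need a driver-only cross from the outset.

These prepupae all came from a single wild-type stock and were allocated at random. There is no GAL4, insertion site or linked chromosome separating the groups, and the vehicle arm already covers the needle, solvent and heat. No additional cross is needed, and his comparison is the correct one.

He should subtract the arrested proportion after vehicle from the proportion after inhibitor, once for Dlg and once for HRP. Each confidence interval should treat the pupa as the sampled unit. As with any dismantling assay, he should look at developmental landmarks to see whether the whole animal was delayed. He can then report the inhibitor's effect, without assigning it to a cell type, since an injected compound reaches many tissues.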